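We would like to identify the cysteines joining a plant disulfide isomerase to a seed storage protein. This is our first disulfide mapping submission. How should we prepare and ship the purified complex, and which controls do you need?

Block free cysteines before shipping, because disulfide scrambling is the main source of false linkages. Treat the complex with 20 mM fresh NEM at pH 6.5 for 30 minutes at room temperature under denaturing conditions, ideally also including NEM during purification. Keep DTT, TCEP and mercaptoethanol out.

Check a blocked aliquot on a nonreducing gel first. If the partners co-purify but mostly run apart, the isomerase's resolving cysteine (the second in CXXC) may be escaping NEM and breaking the link during unfolding. Try TCA precipitation before blocking, or mutate each resolving cysteine separately to alanine and also send the stabilised complex that migrates like wild type.

For a first submission, gel bands are simplest. Block in 1% SDS, run 10 to 20 µg on a nonreducing gel, stain with Coomassie and excise the complex with a clean blade. Ship duplicate bands, just moist, overnight on cold packs. Solution samples are better for trying several proteases, which storage proteins often need. For those, block in 6 M guanidine, keep the sample detergent-free and send about 50 µg on dry ice. Confirm amounts and buffers when booking.

The essential control is an aliquot that has been reduced and then alkylated with iodoacetamide, in which the linked peptides should disappear. Also send each protein alone, NEM-blocked, and an independent preparation of the complex if possible.

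Include both exact sequences with tags, mutations and processing sites, an annotated gel image with and without reductant, and the full buffer and treatment history. Mark the submission for nonreducing digestion at pH 6.5 or below, since routine protein identification would destroy the linkage.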